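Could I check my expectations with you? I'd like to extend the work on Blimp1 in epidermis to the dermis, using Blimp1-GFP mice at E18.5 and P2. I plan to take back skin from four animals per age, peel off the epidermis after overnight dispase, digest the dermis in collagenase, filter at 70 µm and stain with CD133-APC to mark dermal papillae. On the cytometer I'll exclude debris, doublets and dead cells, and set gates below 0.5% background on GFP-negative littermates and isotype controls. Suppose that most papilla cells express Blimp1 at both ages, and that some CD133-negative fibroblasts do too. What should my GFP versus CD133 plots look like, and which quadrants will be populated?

Let's put GFP on the x-axis and CD133-APC on the y-axis. Papilla cells are a small share of the dermis, roughly a few percent, so the CD133-positive cloud will be modest, and if most express Blimp1, most of it will shift right. The Blimp1-expressing fibroblasts will also shift right but stay low for APC.

I do wonder about epidermal carryover, since differentiating keratinocytes express Blimp1 too. The dispase peel removes the epidermal sheet, including those upper layers, although some follicle epithelium can remain, especially at P2. To change the pattern, those cells would have to create a population you wouldn't otherwise see. They are largely CD133-negative, so they would add some events to the two lower quadrants, which dermal cells already occupy, and leave the papilla cloud essentially alone. That doesn't alter the prediction.

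So at both ages, expect three clear populations and a sparse fourth. The lower left will hold the bulk of the cells, negative for both markers. The upper right will hold a small double-positive population containing most of the CD133-positive cells. The lower right will hold your GFP-positive, CD133-negative fibroblasts, probably as a shoulder extending from the main cloud. The upper left will be only lightly populated, by the minority of CD133-positive cells that lack GFP.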